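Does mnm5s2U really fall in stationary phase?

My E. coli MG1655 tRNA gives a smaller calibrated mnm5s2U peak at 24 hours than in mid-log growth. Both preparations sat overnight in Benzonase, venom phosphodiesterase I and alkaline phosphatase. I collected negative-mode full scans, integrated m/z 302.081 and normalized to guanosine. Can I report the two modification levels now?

Look near m/z 456.1 (±0.2) first, at every retention time. Those enzymes can turn some mnm5s2U residues into an uncharacterized product 154 Da heavier, even when the dinucleotide at 608.106 has nearly vanished. Both levels could therefore be low, perhaps unequally. Authenticate any peak through isotopes, base fragments and an RNA-free digest, then compare totals of all three forms, each as area over response factor. Without separate factors, that comparison is semiquantitative. The product is only qualitatively documented, so vary digestion time and see whether your totals hold.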